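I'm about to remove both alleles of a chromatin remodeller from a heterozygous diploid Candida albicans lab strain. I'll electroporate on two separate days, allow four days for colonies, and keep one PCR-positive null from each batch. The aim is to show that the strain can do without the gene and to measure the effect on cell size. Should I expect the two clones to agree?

Between your edit and your measurement lie many generations in which only cells that cope leave descendants. If the edit is costly, that interval can hand you exceptions every time. Cloners meet this when a bacterial defence plasmid keeps coming back with inactivating mutations, possibly because working copies harm the host.

Your deletion can't readily undo itself, but its background can change. Candida nulls can all have loss of heterozygosity (LOH) across most of a chromosome, perhaps because only those cells live. How often is unknown. Your clones may therefore agree beautifully without showing that the parent tolerates the deletion, or that it alters cell size.

Before claiming either, sequence both clones alongside their immediate parent and single-allele deletions from the same procedure. Scan all chromosomes for heterozygous sites that have become homozygous, looking closely at the target's flanks. If both nulls carry extensive LOH, test essentiality by shutting off a covering copy in a verified heterozygous background, and sequence whatever survives.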